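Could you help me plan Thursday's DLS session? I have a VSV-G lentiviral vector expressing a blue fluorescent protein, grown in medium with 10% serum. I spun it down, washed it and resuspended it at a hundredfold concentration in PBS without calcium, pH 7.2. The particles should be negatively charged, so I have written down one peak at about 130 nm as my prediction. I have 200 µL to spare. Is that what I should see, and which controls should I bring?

I would predict a main peak around 400-500 nm, with some free virions. Your wash removed serum proteins that keep these particles apart, and negative charge does not prevent their clustering. That range rests on limited evidence, so test it.

Start with unfiltered vector, filtered PBS and a mock harvest processed identically. Lock the attenuation and measurement position, and overlay the correlation curves.

Spend most of your material on varying serum per virion. Try neat, tenfold and hundredfold dilutions with 0%, 1% and 10% serum, allowing for carryover and keeping pH under 7.4. Bring matching serum blanks. Divide the large peak's intensity by the free-virus peak's intensity. That ratio, which is not a count, should fall sharply as serum becomes abundant.

Since serum itself scatters, check dispersal with a 0.2 µm filter. Dispersed vector keeps its signal, while clusters are retained. Finally, see whether anti-VSV-G antibody and magnetic beads remove the large peak from untreated vector. If they do, report it as clustered vector, which may still transduce.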